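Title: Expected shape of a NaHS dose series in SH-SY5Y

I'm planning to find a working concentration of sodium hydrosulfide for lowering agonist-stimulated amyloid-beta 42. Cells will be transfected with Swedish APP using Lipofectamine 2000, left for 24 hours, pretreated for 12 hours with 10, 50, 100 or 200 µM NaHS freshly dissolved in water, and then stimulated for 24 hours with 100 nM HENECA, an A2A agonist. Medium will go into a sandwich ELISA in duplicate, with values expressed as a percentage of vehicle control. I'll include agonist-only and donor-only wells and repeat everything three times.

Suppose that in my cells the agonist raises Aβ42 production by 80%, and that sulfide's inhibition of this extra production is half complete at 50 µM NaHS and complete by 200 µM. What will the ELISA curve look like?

With vehicle at 100%, agonist alone gives 180%. Sulfide acts on the extra 80 points, so half inhibition gives 140% and complete inhibition gives 100%.

The ELISA measures total Aβ42 in the medium, so could changes in cell number distort this? Mimicking the full drop would take the loss of over 40% of the cells. That is unlikely, because SH-SY5Y cells generally tolerate these NaHS doses, and sulfide escapes or oxidizes within minutes to hours. HENECA at 100 nM should do little to cell number and is present at every point on the curve. Your donor-only wells would also reveal substantial killing by sulfide.

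Expect a falling curve, roughly sigmoid against log concentration, that starts at 180% with agonist alone and reaches roughly 170–175% at 10 µM, 140% at 50 µM, roughly 110–120% at 100 µM and about 100% at 200 µM. The 10 and 100 µM estimates depend on the slope, and the curve levels off at the vehicle baseline.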